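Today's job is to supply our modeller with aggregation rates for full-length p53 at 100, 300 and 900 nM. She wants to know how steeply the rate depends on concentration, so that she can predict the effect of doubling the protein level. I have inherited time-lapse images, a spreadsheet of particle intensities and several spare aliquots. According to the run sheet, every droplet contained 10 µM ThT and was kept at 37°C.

I could fit the spreadsheet now, but 10 µM ThT is enough to hold back dilute p53 aggregation. The dye excess also runs from about 11-fold to 100-fold across these samples. If inhibition varies with it, the concentration dependence she wants will be distorted. I have no correction factor, so I need fresh movies.

I will plan on 1 µM ThT throughout, since that should reveal single particles while leaving assembly essentially unchanged. Even the 900 nM sample does not need a large dye excess.

To confirm that choice, I will use 100 nM protein, provided it aggregates measurably, with 0, 0.5, 1, 5 and 10 µM ThT. After incubation I will bring everything to one dye level, because otherwise stronger staining could disguise a loss of aggregates. The winner is the lowest concentration that lets me track particles and leaves their number, area and intensity like those grown undyed.

Before turning the new fluorescence curves into mass, I will measure the remaining soluble protein and subtract it from the starting concentration. Only then will I fit rates.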